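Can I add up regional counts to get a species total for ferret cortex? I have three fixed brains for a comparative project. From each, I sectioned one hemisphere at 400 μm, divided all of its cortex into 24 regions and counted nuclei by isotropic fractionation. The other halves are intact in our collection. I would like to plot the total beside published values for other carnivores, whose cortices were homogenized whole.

Count those intact halves first. Sectioning and handling many fragments can lose nuclei even when every piece seems accounted for, so your ferrets could look artificially poor in cells. In finely divided mouse cortex, the shortfall can be around 25-30%, implying a multiplier near 1.4. That figure is tentative even for mice, and your larger brains and thicker sections need their own.

Remove each remaining cortex whole, using the same outer limits and white matter rule, and count it. Use these totals, without any multiplier, for your species plot, provided the published anatomical definitions match.

For the regional numbers, calculate each ferret's F as its intact total divided by its regional sum. Multiply its regions by F before averaging, and report the uncorrected counts and factors too. This assumes symmetric hemispheres and the same fractional loss across regions and cell types, so it cannot fix selective loss.

Look for similar factors across animals, and check the intact totals against independent ferret counts if available. Agreement between corrected sums and intact totals is guaranteed by the arithmetic.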